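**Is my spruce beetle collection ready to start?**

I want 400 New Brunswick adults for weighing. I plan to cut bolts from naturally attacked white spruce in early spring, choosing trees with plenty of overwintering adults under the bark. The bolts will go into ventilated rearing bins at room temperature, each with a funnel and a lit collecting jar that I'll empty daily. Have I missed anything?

**Best answer**

People often worry about picking up eastern larch beetles, but those breed in larch and your bolts are spruce.

Collecting a set number from an eastern population does bring another difficulty to mind. Standard attractants can differ from what local insects emit, and yields then probably suffer. In New Brunswick traps, MCOL, seudenol and spruce terpenes without frontalin catch several times as many as the Atlantic lure.

That loss requires beetles to be choosing whether to approach a synthetic scent. Yours reached the trees unaided, and will already be inside the bins, moving towards light as they emerge. No blend stands between you and your sample.

Run it as written. Seal the cut ends to slow drying, keep the bins ventilated, and weigh each day's beetles promptly until you reach 400.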